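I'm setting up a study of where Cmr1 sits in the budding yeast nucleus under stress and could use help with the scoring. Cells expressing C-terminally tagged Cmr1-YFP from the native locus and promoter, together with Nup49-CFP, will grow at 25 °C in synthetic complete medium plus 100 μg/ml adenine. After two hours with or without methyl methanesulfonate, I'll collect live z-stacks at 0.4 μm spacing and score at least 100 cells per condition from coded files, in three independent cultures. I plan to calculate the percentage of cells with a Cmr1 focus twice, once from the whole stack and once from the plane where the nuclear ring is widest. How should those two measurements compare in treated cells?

Your two scores are linked mainly by geometry. A yeast nucleus is roughly 2 μm across, so it spans about five of your sections. A small focus stays visible over roughly 0.6 to 1 μm of depth, which means the widest Nup49 plane will catch foci near the equator and miss many above or below it.

If you ended up with a wrong answer despite clean untreated cells and consistent cultures, I would look first at the tag, because stress-dependent aggregation caused by YFP would pass those checks. It would have to create a large share of the foci to mislead you about Cmr1, which seems unlikely at native expression and 25 °C, given how weakly YFP associates with itself. Both scores also come from the same tagged cells, so it could not reverse their order.

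I would next consider movement or bleaching during the live stack. Either could cost you an occasional faint focus, but foci usually appear in adjacent sections, and your central plane belongs to the same stack. Any cell positive in that plane is therefore also positive overall.

Expect the whole stack to give a clearly higher percentage in treated cells. As a rough estimate, the single plane will recover a third to two thirds of the positive cells, so 60% by stack might become 20 to 40%. The gap will narrow if foci are bright or cells have several. Use the whole stack for focus frequency, and the equatorial subset for position relative to the envelope, where the ring is sharpest.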